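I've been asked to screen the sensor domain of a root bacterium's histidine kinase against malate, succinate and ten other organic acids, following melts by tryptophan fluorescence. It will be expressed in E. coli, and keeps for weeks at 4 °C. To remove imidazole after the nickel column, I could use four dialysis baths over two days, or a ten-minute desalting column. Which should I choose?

Most people would fear losing the protein during the slower route, but two days is nothing to one that keeps for weeks.

What catches my attention is that the production system makes the things I'm about to add. If the blank brings its own share, even a powerful input scores as a weak one. I remember this from bacterial iron assays, where a protein digest in the medium delivers iron unbidden, and the well-grown controls conceal what an added carrier can do.

For me, the uninvited supplier would be the host's central metabolism. Either route will clear imidazole, but a tightly held acid could ride through a quick column inside the domain. I might then report that the sensor ignores its own signal.

I don't know that this domain retains anything. I do know that routinely purified solute binding proteins can give no shift with their true ligand at millimolar levels, and about 10 °C after exhaustive dialysis, probably because stripping empties the site. So I won't lean on the equilibrium argument that excess ligand always shows.

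I'll use the four baths, strongly stirred, and screen 30 µM protein with 2 mM neutralised acids. I'll also desalt a small portion and give it the same panel. If carryover is real here, that portion should melt higher alone and respond less. Should both be flat, I'll unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter, verify a cooperative melt and rerun the same twelve.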